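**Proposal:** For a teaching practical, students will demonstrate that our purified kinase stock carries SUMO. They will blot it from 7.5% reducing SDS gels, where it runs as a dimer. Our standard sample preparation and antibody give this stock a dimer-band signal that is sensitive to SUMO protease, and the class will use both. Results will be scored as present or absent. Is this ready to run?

**Review:** Probing an intact assembly gave me pause, because subunits can cover one another's antibody sites. Some SDS-resistant kinase dimers consequently look free of SUMO until they are separated into monomers. That false negative, however, requires the epitope to be inaccessible under the conditions used. Your stock already gives a signal in the dimer, with the same antibody and preparation, and its protease sensitivity shows that the signal is specific. Since the students won't be estimating how much SUMO is there, that is sufficient. Go ahead with the standard preparation, and probe the dimer band as proposed.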